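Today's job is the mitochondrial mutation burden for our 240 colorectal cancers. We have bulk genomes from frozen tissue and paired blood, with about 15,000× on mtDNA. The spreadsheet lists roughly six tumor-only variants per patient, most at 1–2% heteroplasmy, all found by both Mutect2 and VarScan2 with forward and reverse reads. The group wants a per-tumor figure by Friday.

Six apiece, mostly barely over 1%, makes me suspect an inflated count. Reproducible errors survive 15,000×, and our callers share the same reads. Neither paired blood nor support in both directions guarantees their removal.

Friday's figure will therefore use 5% by default, although that loses some real mutations. To go lower, I need the 3–5%, 2–3% and 1–2% groups each to resemble the calls above 5% when plotted by substitution, strand and trinucleotide context. If T>G swells as heteroplasmy falls, the affected groups stay out of the burden, labeled unresolved.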